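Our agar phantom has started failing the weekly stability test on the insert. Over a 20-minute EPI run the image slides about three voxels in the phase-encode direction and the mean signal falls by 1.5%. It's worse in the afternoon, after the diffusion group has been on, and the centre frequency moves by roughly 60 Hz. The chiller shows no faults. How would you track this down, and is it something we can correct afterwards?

This is almost certainly B0 drift from the gradients warming the passive shims or nearby metal, which happens even with a healthy chiller. Divide 60 Hz by your phase-encode bandwidth per pixel. About 20 Hz per pixel would explain all three voxels.

Run the test cold and again after diffusion, logging frequency and coil and water temperatures.

- If drift tracks coil temperature, allow 30 to 60 minutes of cooling or schedule diffusion last.
- If the coil runs hotter than it used to, check flow, strainers and trapped air. Since the failure is new, also ask whether the diffusion protocol changed.
- If signal still falls after realignment, reset the frequency and repeat. Recovery points to off-resonance effects from fat suppression or water excitation. Otherwise, suspect phantom warming or RF drift, and store the phantom in the scanner room.

You can correct most of it afterwards. Realign the volumes, or correct the raw data using navigator frequency estimates, then remove the signal trend with a second-order polynomial. For future scans, enable dynamic frequency correction if available and readjust the frequency before each run.

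Keep judging QA on uncorrected data, acquired at a fixed time of day. If it fails from cold too, send the logs to the service engineer.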